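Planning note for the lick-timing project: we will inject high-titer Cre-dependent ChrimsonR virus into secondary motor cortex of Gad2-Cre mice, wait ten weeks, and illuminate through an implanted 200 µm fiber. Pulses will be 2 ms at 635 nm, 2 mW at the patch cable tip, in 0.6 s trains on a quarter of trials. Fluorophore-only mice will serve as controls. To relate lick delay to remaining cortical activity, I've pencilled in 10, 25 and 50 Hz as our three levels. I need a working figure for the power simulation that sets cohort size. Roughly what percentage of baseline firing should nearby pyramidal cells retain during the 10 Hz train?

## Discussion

The tempting calculation is that 2 ms pulses at 10 Hz illuminate only 2% of the train, so most firing should survive. But pyramidal firing depends on how long inhibition lasts after each pulse, and your three levels assume that it wears off well within 100 ms.

Is the light strong enough to challenge that? Two milliwatts across a 200 µm core is about 64 mW per square millimetre before coupling losses. Red light penetrates well, and ten weeks of high-titer expression should make the interneurons very sensitive, so weak recruitment near the fiber seems unlikely. ChrimsonR also takes roughly 15 ms to close, so each pulse could evoke a synchronous volley with more than one spike per cell. Fast GABA-A inhibition then lasts tens of milliseconds, and strong volleys can recruit GABA-B inhibition lasting beyond the next pulse. Meanwhile, the silenced pyramidal cells stop exciting each other, which slows recovery further.

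Gad2 includes interneurons that inhibit other interneurons, but driving them all together should still give net suppression. Heating is negligible at this average power, and the fluorophore controls cover responses to seeing the light. Those controls cannot tell you whether your three frequencies produce three different amounts of activity, however. If 10 Hz already comes close to silencing the region, similar lick delays at every frequency could be misread as timing being insensitive to remaining activity.

For the simulation I would use about 10% of baseline firing at 10 Hz, with a plausible range from nearly zero to 35%, and put 25 and 50 Hz near the floor. The number is a mechanistic estimate, and I'm more confident of strong suppression than of its exact depth. Before fixing cohort size, record nearby units in two or three awake mice at ten weeks, then lower the light power or frequency until you have three clearly separated levels.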